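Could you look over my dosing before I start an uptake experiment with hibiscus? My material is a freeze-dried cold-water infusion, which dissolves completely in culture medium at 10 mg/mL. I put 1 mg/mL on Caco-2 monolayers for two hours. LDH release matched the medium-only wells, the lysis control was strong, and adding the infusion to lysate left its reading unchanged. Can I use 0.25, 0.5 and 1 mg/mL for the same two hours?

Yes, go ahead with all three. A clean top dose can mislead when an ethanolic extract precipitates in medium, because damaging constituents may drop out at high doses while staying dissolved at lower ones. Your infusion dissolves completely at ten times your highest dose, so diluting it simply lowers exposure. The usual reading applies: tolerance at 1 mg/mL reasonably covers the two lower doses. Keep the medium and the two-hour exposure the same, include untreated and lysis wells, and take a routine LDH reading from the uptake medium.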